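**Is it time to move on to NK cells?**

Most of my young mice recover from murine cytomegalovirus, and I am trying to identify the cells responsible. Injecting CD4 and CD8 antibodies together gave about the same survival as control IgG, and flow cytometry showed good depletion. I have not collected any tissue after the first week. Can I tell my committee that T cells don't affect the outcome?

Not yet. Losing one subset can be deadlier than losing both, possibly because the remaining cells cause unchecked damage. Your experiment would miss that.

Rerun it with control IgG, each antibody separately, and the pair, all at once and with enough mice to detect single-antibody effects. Maintain depletion, track daily weights, and measure survivors' tissue virus around week three, since T cells may matter mainly for recovery.

Evidence for this reversal is limited to one immunodeficient model, and results elsewhere are mixed. Check survival, recovery and clearance in all four groups before moving on.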